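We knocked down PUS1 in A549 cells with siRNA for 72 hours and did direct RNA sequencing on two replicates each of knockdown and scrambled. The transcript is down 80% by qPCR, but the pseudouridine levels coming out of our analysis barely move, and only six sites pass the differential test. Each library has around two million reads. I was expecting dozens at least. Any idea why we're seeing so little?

My best bet is that the knockdown hasn't removed enough activity, with thin coverage hiding what change there is. An 80% drop in mRNA can leave plenty of enzyme, and pseudouridine isn't known to be erased, so levels only fall as old RNA is replaced. I'd check these in order:

1. Too much PUS1 may remain. Run a western on the 72 hour samples. If there's a clear band, transfect again on day three and harvest on day six or seven. Even with good depletion, stable RNAs will lag.
2. The test may be underpowered. Two million reads leaves most transcripts thinly covered, and detecting a fall from 30% to 15% takes roughly 120 reads per condition, even before multiple testing correction. Test only sites with at least 50 reads per sample and clear modification, and aim for three or four replicates at 10 million reads or more.
3. PUS1 targets may be diluted among other sites. Many of the strongest mRNA sites belong to TRUB1 or PUS7 and shouldn't move. Look separately at published PUS1 targets, which tend to have a weak HRU motif at the base of a stem loop.
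4. The analysis may be insensitive. If it scores or filters on U-to-C mismatches in RNA004 data, it can miss real sites, because newer basecallers often read pseudouridine as U. This varies with sequence and basecaller, so rebasecall with Dorado's pseU model, run modkit, and compare both measures at known sites in your scrambled samples. If mismatch is low where Dorado's fraction is high, redo the test on Dorado's calls alone.

The quickest way to separate these is the western plus a plot of knockdown against scrambled at well-covered PUS1 targets, using TRUB1 sites as negative controls. A small, consistent drop suggests a real effect that you lack the power to call. No drop with protein remaining points to the knockdown, while no drop with protein gone points to slow turnover or the analysis. See whether your six hits fall in both replicates, too.

If longer knockdown still does little, move to a CRISPR knockout, ideally with a rescue. For a handful of sites, targeted BID-seq gives much greater depth cheaply.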